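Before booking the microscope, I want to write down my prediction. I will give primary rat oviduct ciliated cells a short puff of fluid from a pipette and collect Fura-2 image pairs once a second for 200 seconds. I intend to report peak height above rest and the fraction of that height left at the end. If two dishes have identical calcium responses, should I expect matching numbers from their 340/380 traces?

I can't count on a match. Taking a ratio removes only the decline common to both wavelengths, and in these cells the two can decline differently enough to move the baseline within minutes. A dish drifting downward would show a shorter peak and less response left at the end. One drifting upward would look stronger and slower to recover.

To learn what to expect on my rig, I will image an unpuffed dish for 200 seconds with identical lighting, plotting each channel and the ratio both raw and background-subtracted. If subtraction leaves nothing that matters beside my smallest response, a fixed resting value is fine.

Failing that, my first attempt will be D(t) = a·exp(−bt), fitted to the whole-field ratio R over 30 pre-puff frames. I will exclude the ending, when calcium will probably still be raised. The first 30 frames of the unpuffed dish must predict its other 170. If they do, I will use R(t)·D(0)/D(t) and check that silent cells remain flat. If they don't, I will investigate the drift before comparing dishes.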